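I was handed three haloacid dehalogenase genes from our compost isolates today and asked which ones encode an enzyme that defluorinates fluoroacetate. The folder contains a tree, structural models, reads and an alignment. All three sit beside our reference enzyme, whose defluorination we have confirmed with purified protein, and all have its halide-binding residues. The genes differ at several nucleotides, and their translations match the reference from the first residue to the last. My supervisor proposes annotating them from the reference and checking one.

A hasty report would announce three new defluorinators, when I have three genes for one known protein.

Is it safe to transfer the annotation? Among different homologs in this family, a matching active site, a tight simulated pocket or a neighboring branch does not establish defluorination. Residues elsewhere, notably at the C-terminus, help set specificity. With such candidates, I would train a classifier on full-length sequences of assayed enzymes. Here, however, every residue matches, tail included. A classifier would receive the same input three times and tell me nothing new. My supervisor's plan is right, so I will proceed.

1. I will annotate all three from the reference and record the nucleotide differences as synonymous.
2. I will express one, with the reference construct and an empty vector as controls.
3. I will wash the cells twice in HEPES, since phosphate above 100 µM interferes with fluoride detection.
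4. I will incubate them with 1 mM fluoroacetate for 24 hours at 37 °C, and check chloride release from chloroacetate in parallel.
5. I will mix 200 µL of the fluoroacetate supernatant with 40 µL of reagent containing 400 µM xylenol orange, 250 µM zirconium and 7.8 M HCl.
6. I will read it within 15 minutes against matrix-matched standards. An A480/A540 ratio above 1.8 means more than 100 µM fluoride, and one below 1.2 is negative. I will repeat anything in between.
7. I will confirm a positive with purified protein and ion chromatography.

If the new construct fails while the reference works, I will check the clone and its expression. My report will cover the encoded enzyme only, because whether the isolates make it in compost is a separate question.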